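A tracer injected below the developing mouse cortex is meant to identify the neurons that send axons there. Unlabelled neurons are then assigned to another class. But small injections miss the earliest-born cells, so these get classified by default, and the apparent birth order can reverse.

Immunologists use antibodies to remove neutrophils and ask whether these cells break down an implanted gel. Breakdown barely slows, although disabling oxidant production in neutrophils and their relatives nearly stops it. Possibly the few remaining neutrophils suffice. In both fields, the conclusion depends on having reached everybody.

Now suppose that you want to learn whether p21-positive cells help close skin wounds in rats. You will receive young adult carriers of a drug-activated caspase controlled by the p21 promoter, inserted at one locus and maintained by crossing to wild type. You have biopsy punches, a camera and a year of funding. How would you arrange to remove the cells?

Here too, you will judge a population through a tool that may miss part of it. The caspase corresponds to the tracer or antibody, and any cells that survive it can go on repairing skin. Your rats have just one copy, so weak killing could make useful cells look unnecessary.

The specific warning comes from p21-ATTAC mice, which carry this kind of switch. A single 2 mg/kg dose of AP20187 can delay closure with two copies and fail with one, probably because too little caspase is made. Not every lab finds the same, and in rats it is only a suspicion.

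So intercross your carriers, establish copy number by genomic qPCR, and pilot the dose in both genotypes with matched vehicle controls. Inject just before wounding, since wounded skin can make p21 from stored mRNA within about 90 minutes. Count cells containing p21 protein at 24 hours, dermis and epidermis separately, and measure closure over the first three days. Use homozygotes unless those counts show that one copy suffices.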